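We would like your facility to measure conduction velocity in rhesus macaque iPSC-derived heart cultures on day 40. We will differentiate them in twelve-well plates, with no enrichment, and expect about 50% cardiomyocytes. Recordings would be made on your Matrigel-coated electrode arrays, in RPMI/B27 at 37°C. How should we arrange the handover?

You have set the recording age, but not how long the cells stay in their first home. Tissue often retains a state acquired well before measurement. Even back in darkness, retinal cells can give larger flash responses after earlier illumination, probably because their circuit's suppression remains weakened.

For you, the concern is a long stay before dissociation. Unpurified human cultures replated after about day 20 tend to reconnect poorly, for unknown reasons. We suspect that macaque cells could too, making your velocities misleadingly low, although their timing may differ.

Please schedule dissociation age separately from recording age. Provisionally, bring beating cultures on days 12–18, and we will age them on the arrays, allowing at least 10 days. For the first batch, let us plate portions on days 14, 18 and 24, record all on day 40, and adopt a day that gives uniform propagation.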